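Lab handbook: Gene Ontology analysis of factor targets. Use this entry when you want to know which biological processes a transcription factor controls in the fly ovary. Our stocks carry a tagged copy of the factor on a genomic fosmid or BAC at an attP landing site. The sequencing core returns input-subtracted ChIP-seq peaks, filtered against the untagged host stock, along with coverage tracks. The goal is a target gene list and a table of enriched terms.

1. Look up both ends of the clone in the current assembly. You need its source interval, because its genomic reads map there regardless of landing site. If records are missing, align the end sequences or find where tagged input coverage steps above host input.

2. Tally peaks in that interval. An even spread predicts N × L/G, where N is the peak total, L the clone length and G the mappable genome size. Tally equally long flanks as well, to allow for natural clustering.

3. **Move all of the interval's peaks to a holding file.** Make no exceptions for significance or reproducibility, since each replicate contains the clone. One extra autosomal copy gives 1.5 times the coverage, and the difference between ChIP and input grows with it. The host stock cannot control for DNA it lacks. Suspect calls can form a quarter or so of a small peak set, and a family of related neighboring genes could then produce a convincing but false GO term.

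4. Run motif discovery on what remains, so that doubtful peaks cannot help define their own test.

5. Release held peaks one at a time, and only on independent evidence, such as a strong motif close to a distinct summit. Measure the match rate in random, peak-sized windows from the interval, since frequent matches carry little weight. Unsupported peaks stay unresolved, including any at the tagged gene.

6. Inspect the outcome. The clone's boundaries should no longer enclose a pile-up, and held peaks should be comparatively motif-poor. This check matters because the evidence for the rule is slim, the dosage explanation is untested, and true motif-free sites may be lost. Flagging may suffice where density and motif frequency were never unusual.

7. Assign genes and test GO terms last, because both inherit any peak errors. File the coordinates, held peaks and released peaks with the results.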